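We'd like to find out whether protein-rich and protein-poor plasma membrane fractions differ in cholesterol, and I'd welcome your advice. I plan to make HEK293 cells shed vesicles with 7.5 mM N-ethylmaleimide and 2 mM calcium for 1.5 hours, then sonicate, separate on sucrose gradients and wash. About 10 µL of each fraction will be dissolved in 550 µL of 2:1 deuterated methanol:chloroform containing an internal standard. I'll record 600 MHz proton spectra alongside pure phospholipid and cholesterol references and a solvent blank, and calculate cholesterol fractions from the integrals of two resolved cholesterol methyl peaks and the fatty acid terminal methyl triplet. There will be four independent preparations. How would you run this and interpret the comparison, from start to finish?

A consistent difference in the cholesterol-to-fatty-acid signal ratio would mean that the fractions differ in cholesterol relative to their other lipids. Process both fractions from each preparation together, confirm their protein-to-lipid ratios, and acquire spectra with a relaxation delay of about five times the longest T1. Use your references and blank to assign peaks, then integrate cholesterol's C18 singlet near 0.68 ppm, its C19 singlet near 1.0 ppm and the terminal methyl signal near 0.88 ppm.

Overlap is the thing that might undo this, since cholesterol's side-chain methyls lie around that triplet. However, their contribution is predictable. Subtract twice the C18 integral if your window includes C26 and C27, or three times if it also includes C21. Even uncorrected, this overlap would compress a difference without creating or reversing it. The C18 peak lies in a very clean region, and agreement with C19 checks for other interference.

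Divide the C18 integral by three for cholesterol and the corrected terminal methyl integral by six for two-chain lipids. The cholesterol mole fraction is the first value divided by their sum, so unequal recovery of material cancels. Report the four paired differences with their mean and confidence interval.

The straightforward reading holds. Absolute percentages will be approximate, but a consistent paired difference identifies the cholesterol-richer fraction, while a narrow interval around zero indicates similar compositions.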